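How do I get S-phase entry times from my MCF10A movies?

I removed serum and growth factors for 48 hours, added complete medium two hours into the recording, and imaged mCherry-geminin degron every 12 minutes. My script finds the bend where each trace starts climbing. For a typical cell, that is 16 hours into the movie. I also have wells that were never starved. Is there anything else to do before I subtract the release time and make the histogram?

Add about an hour to the onsets in your starved wells. Your typical cell then enters S phase at 16 + 1 − 2 = 15 hours after release. Leave the unstarved wells as they are.

The bend marks APC/C-Cdh1 inactivation, so 14 hours is correct for that event. Cycling MCF10A cells start replicating at about the time of the bend, but in the first cycle after starvation EdU takes roughly an hour longer to appear. Slow mCherry maturation might suggest that replication is already underway, yet cells half an hour past the bend should still have median EdU near background.

State that the hour is provisional, because it is not widely replicated and depends on your reporter and script. To get your own value, film both conditions, give a 10–15 minute EdU pulse during the wave of entry, and fix right away. Match cells to tracks and bin by time since the bend, using 20–30 minute bins with over 50 cells each. Replace the hour with the time at which median EdU lastingly exceeds that of reporter-low G1 cells. The unstarved wells should give approximately zero.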